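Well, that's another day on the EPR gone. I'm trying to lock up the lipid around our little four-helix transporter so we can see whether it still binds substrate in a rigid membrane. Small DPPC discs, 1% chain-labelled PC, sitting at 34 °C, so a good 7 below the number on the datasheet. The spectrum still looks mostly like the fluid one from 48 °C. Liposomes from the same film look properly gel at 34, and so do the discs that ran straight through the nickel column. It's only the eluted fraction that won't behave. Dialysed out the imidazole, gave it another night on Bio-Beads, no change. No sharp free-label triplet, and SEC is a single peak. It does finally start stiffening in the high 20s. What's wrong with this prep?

Probably nothing. Your flow-through is empty discs, while the eluate contains the transporter. In a small loaded disc, much of the lipid has to fit the protein's rough surface and hydrophobic thickness and cannot pack properly, so the transition can drop by something like 10 °C, depending on protein and lipid. Stiffening in the high 20s fits that, and your controls argue against detergent or free label.

1. Run loaded and empty discs down to 10 °C in 3 to 5 degree steps, plotting outer splitting. Assay binding well below the loaded discs' transition, perhaps 15 to 20 °C, allowing longer equilibration. The curves may never quite meet, since the lipids nearest the protein probably stay disordered after the rest gels.
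2. Include POPC discs at that temperature to separate rigidity from cooling.
3. If you need 34 °C, try a larger scaffold such as MSP1E3D1, or DPPC proteoliposomes. DSPC is another option if the protein survives assembly near 55 °C.

Keep the prep, and count today as your first melting curve.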